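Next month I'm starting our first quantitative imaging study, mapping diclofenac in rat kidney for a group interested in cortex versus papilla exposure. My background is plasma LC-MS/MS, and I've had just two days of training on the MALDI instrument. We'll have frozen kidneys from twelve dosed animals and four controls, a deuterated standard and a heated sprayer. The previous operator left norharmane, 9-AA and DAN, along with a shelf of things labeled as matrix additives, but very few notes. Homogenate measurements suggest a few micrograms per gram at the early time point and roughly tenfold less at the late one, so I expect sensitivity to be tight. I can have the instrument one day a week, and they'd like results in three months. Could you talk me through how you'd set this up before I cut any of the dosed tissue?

First establish on control kidney whether you can detect the late concentration, since a few tenths of a microgram per gram may only support regional averages.

1. In weeks 1 to 3, compare matrices in negative mode on 10 to 12 µm sections spotted with diclofenac dilutions. Start with DAN (5 mg/mL, 70% acetonitrile, fresh and handled as a suspected carcinogen), against norharmane and 9-AA. Skip the undocumented additives.
2. Monitor m/z 294.01 and its chlorine partner at 296.01, checking blanks for interference. If available, MS/MS from 294 to 250 improves selectivity.
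3. Spray the deuterated standard before the matrix and normalize each pixel to it, because cortex and papilla suppress differently. With d4, correct for diclofenac's isotope contribution at 298 unless resolved.
4. In weeks 4 to 6, section frozen spiked homogenates (blank and 0.1 to 30 µg/g) as calibrators. Establish your quantitation limit at 100 to 150 µm pixels, and spot both regions to check the normalization.
5. In weeks 7 to 10, run randomized animals in duplicate, with calibrators on each slide. Cut transversely through the hilum to catch the papilla. Keep the remaining weeks for repeats.

If norharmane wins but falls just short, try 0, 2, 3.5, 5 and 7 mM peracetic acid in 10 mg/mL matrix before calibrating. Keep the steps close, since it helps salicylate only near 5 mM and excess coarsens the crystals. Diclofenac may oxidize instead, so require higher raw signal and fine, even crystals on tissue.

The acyl glucuronide can fragment to parent in the source, so verify some results by LC-MS/MS of dissected cortex and papilla, extracted cold and acidified. That is also your fallback for the late group.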